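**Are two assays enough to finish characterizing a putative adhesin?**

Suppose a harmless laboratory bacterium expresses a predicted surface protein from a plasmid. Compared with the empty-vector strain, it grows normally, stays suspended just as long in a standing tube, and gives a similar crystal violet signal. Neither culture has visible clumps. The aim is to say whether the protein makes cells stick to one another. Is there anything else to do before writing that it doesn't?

Yes, test whether the cells are harder to separate once they have been packed together. A standing tube relies on chance encounters producing clumps big enough to sink, while crystal violet reports material attached to a surface. Both can look unchanged when a protein needs close contact to act. For now, you can say only that it did not promote aggregation in suspension or biofilm formation under your conditions, with cohesion after forced contact untested.

To fill that gap, bring late exponential cultures to an OD600 of 0.5 with growth medium. Put 5 mL of each into matching 15 mL tubes and centrifuge for 5 minutes at 4 °C and about 3,200 × g.

**Move the tubes straight to a roller with the pellets intact under their own supernatant.** Resuspending at this point throws away the information. Roll at 33 rpm at room temperature, and measure OD600 in three 100 µL samples from the top at 0, 30, 45, 60, 90 and 120 minutes. Only then mix thoroughly and check that total OD agrees between strains, since growth or lysis could otherwise fool you.

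Do this independently at least three times, including a four-hour settling comparison. Get each curve's area by summing interval length × average OD at the interval's ends. Run a one-way ANOVA with Tukey's test, where n is the number of experiments.

Less area means slower release. That points to stronger associations, but it may also reflect packing or adhesion to the plastic, and it does not demonstrate direct binding, bond strength or a natural role. A negative call requires verified surface display and a confidence interval for the difference contained within a preselected margin. Report all three assays separately.

The evidence is narrow, and how often settling misses cohesion is unknown. Try your control first, changing the spin and sampling until its release spans several readings.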